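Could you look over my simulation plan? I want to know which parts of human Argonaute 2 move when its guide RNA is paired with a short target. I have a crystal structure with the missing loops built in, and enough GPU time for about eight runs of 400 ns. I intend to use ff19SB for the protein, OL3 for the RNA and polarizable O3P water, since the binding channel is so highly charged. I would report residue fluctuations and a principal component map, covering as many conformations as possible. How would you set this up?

Change the water first, because that matters most. With ff19SB/OL3, O3P (OPC3-pol) makes proteins in folded RNA complexes more mobile and disorganizes some within hundreds of nanoseconds, beginning at long loops and termini. It also broadens the principal component map, so aiming for the widest coverage could reward you for unraveling Argonaute.

Here is how I would spend the time.

1. Run four replicas with ff19SB/OL3 in fixed-charge OPC water. Argonaute 2 keeps its overall fold in OPC over the length you propose, and your RNA is simple.
2. Run four matched replicas from the same coordinates with ff14SB/OL3 in SPC/E. You need this reference because, in microsecond runs, OPC disrupts some intricate RNA folds and much of the protein-RNA interface of the ribosomal L1 stalk. How far that interface problem extends to other complexes is unsettled.
3. Give each water its matching ion parameters. Constant pressure, 310 K and 4 fs steps with hydrogen mass repartitioning are workable for both.
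4. List the native contacts in the crystal structure, separating those within the protein, those across the interface and any RNA tertiary contacts. Plot the fraction of each group retained from the first frame to the last.
5. Look for contacts that break repeatedly across OPC replicas and stay broken while surviving in SPC/E. Treat those as probable damage, and open the trajectories to view the regions involved.
6. Watch any structural metal in your model. If one leaves and its release is not your subject, try restraints in a short run and see whether the site holds before continuing.

Bear in mind that a stable run need not be an accurate one, since both setups, especially SPC/E with ff14SB, can make a complex too compact. Do the contact comparison first, then build your fluctuation profile and principal component map from the motion that passes it.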